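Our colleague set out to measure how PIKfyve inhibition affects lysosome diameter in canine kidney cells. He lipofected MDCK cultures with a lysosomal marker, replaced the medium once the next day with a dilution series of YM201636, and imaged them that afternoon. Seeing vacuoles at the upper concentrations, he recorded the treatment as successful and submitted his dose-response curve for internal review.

The concentrations on this curve may overstate what the cells received. Transfection reagent survives one medium replacement and can precipitate YM201636, while the remaining dissolved drug may still cause vacuoles. Please rerun the series, giving all cultures at least three gentle washes in warm complete medium before applying fresh dilutions. Support for this precaution is observational, and the loss is unknown, so the existing curve cannot simply be corrected. Verify that no crystals form and that mock-transfected cells respond like untransfected cells. Otherwise, wash further before increasing the dose.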